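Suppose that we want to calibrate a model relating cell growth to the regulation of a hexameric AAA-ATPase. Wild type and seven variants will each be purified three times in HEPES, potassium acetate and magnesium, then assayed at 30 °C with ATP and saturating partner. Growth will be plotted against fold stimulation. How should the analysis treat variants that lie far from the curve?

One axis comes from putting unlike molecules through a single procedure. Their distances from their preferred conditions then enter the data as biases, which replication cannot average away. An antibody against the cell-death protein BAK illustrates this: pre-incubated on ice, it blocks the human form but seems to miss the mouse form, which needs warmth to bind efficiently.

Here the common condition is nucleotide-free purification. A variant could support growth yet show no stimulation, and be discarded as an outlier or taken as proof that regulation is dispensable.

Before fitting, we need to know which points move. In at least one such enzyme, ADP during purification can recover stimulation or expose raised basal activity, for reasons not established, and brief ATP treatment does not make the preparations equivalent. Split the cells for all eight proteins, and purify with and without 1 mM ADP throughout. Equalise assay ADP and report basal rate, stimulated rate and their ratio. Fit each condition separately against its own wild type and present both, since neither is known to represent the cell better.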